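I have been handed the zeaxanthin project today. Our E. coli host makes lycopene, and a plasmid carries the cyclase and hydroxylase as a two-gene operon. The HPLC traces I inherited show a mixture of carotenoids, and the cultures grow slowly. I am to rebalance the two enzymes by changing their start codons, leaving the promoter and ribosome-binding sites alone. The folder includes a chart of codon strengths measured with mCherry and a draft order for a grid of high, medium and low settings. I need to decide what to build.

The grid looks tidy, but what would "medium" mean for the cyclase? I only know what it means for mCherry. A start codon can be severalfold stronger or weaker on another coding sequence, even behind identical upstream DNA, and the familiar starts can change order too. Each of my axes could be scrambled in its own way, and the chart may have excluded the codons I need. I should randomize both starts in the real operon and choose by zeaxanthin output.

First, I will look through the opening codons of each gene for another in-frame start, since one could keep that enzyme present whatever I change.

Next, I will order primers with N at all three start positions of each gene and join the fragments by Golden Gate assembly. Varying them together matters because I am looking for a balance. I will sequence the pool to see that all six positions have an even mix of bases.

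How many colonies do I need? There are 64² = 4,096 pairs, but I only need a good one. The chance of sampling one is 1 − (1 − f)^n, for n colonies and an acceptable fraction f. If I guess that f is 0.005, then 600 colonies give about 95%.

That is too many injections, and plenty of clones may be inactive, so I will prescreen for strongly yellow colonies. Color will not reliably separate zeaxanthin from beta-carotene, so the shortlist goes on the HPLC. I will record product, intermediates and biomass beside the unchanged parent. Leftover lycopene would point to the cyclase, and leftover beta-carotene to the hydroxylase.

Finally, I will sequence, rebuild and retest the leaders, however odd their codons look. I will not write that either gene was turned down without measuring protein, which can rise in an operon even when mRNA is unchanged. Experience with this in pathways is thin, so the rebuilt strains must beat the parent before I promise anything.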